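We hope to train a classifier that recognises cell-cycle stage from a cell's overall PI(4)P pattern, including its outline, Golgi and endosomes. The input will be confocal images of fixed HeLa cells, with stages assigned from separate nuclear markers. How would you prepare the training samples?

Your images will contain only the pools that staining reveals. Antibodies need saponin for the outline but digitonin for the Golgi, whereas purified fluorescent SNAP-P4C captures all three as follows.

Add 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde, PBS) for 20 minutes at room temperature. Rinse, then quench for 20 minutes in 50 mM ammonium chloride. Stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA in 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2, washing in cold buffer before and afterwards. Refix in 2% paraformaldehyde (10 minutes iced, 10 at room temperature), quench and mount. Train on cells prepared entirely this way.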